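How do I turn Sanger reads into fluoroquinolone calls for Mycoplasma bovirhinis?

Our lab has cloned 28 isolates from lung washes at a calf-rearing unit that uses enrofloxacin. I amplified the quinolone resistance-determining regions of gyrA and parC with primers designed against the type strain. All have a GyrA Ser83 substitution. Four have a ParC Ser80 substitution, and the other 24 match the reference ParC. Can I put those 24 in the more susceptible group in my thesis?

Not yet, because you probably have another gene to sequence. Most Japanese M. bovirhinis isolates examined carry parC′, whose protein is only about 76% identical to ParC. It usually accompanies ordinary parC, so your primers can return a perfect wild-type read while missing a Ser80 change in the other homolog. Where parC′ is common, expect to overlook about half the mutants.

1. Find the homologs. Query field-isolate genomes with ParC using tblastn and genetic code 4. Keep divergent hits and separate them from GyrA. Members of one ParC type should share at least 95% identity. If parC′ does not turn up, sequence the genome of an isolate with a high minimum inhibitory concentration (MIC) but wild-type or unamplifiable parC.

2. Give gyrA, parC and parC′ their own primer pairs. Aim for 450–550 bp covering GyrA codons 70–90 and ParC codons 67–87, numbered as in Escherichia coli. The central region is conserved, so put the 3′ ends on flanking differences. Prove specificity by sequencing both products from an isolate carrying both genes.

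3. Run all three reactions on all 28. Keep using cloned cultures, since mixtures can combine different strains' mutations and parC′ primers can amplify M. verecundum. One missing homolog is believable with working controls, but losing both invalidates the test.

4. Call low susceptibility for a GyrA Ser83 change plus a Ser80 change in either or both homologs. Call higher susceptibility only if every homolog present is wild type. GyrA changes alone are too common to discriminate. Measure MICs for other combinations.

5. Check some calls by MIC, including parC′-only mutants and predicted susceptible isolates. Expect slight overlap around 2–4 µg/mL enrofloxacin on agar, and investigate unexplained high values for a missed copy.

Your thesis should say that parC′ has not been functionally tested and that its frequency outside Japan may differ. Clinical breakpoints are not established, and these groups do not predict cure.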